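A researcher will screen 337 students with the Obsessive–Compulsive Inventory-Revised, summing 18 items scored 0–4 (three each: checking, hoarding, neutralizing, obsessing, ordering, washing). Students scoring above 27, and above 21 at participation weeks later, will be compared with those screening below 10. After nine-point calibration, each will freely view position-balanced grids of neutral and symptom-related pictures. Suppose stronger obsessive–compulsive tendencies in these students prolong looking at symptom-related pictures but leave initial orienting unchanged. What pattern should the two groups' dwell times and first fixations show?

One thing to consider is that the total includes hoarding, which is now classified separately from obsessive–compulsive disorder. Could it put students in the wrong group? Its three items contribute at most 12 points, so anyone screening at 28 or more has at least 16 from other symptoms. Even at the retest minimum of 22, at least 10 come from other symptoms, while the low group screened at 9 or less on everything combined. Hoarding could shift a few borderline inclusions, but it cannot erase the separation.

Extreme scores also drift towards the mean over several weeks. However, the retest removes high scorers who have fallen substantially, and low scorers would need to rise by at least 13 points to reach that threshold. Few will, so this should only slightly soften the contrast.

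You should therefore expect the high group to dwell longer on symptom-related pictures, relative to neutral ones, than the low group, giving a group by picture type interaction. The proportion and latency of first fixations on symptom-related pictures should be similar between groups. Those proportions need not sit at chance, since salient pictures may attract everyone's first glance. That pattern would indicate a bias in maintaining attention, with no extra initial vigilance.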